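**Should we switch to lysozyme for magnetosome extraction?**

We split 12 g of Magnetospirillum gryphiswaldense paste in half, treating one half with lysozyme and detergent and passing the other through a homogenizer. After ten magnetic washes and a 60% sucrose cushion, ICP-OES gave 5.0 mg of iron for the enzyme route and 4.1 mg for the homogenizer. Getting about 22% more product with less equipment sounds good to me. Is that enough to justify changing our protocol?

**Best answer**

It is not enough yet, because worse lysis could produce that entire gain. Intact cells are magnetic and can survive both of your purification steps. Magnetite may make up only 25–45% of their iron, and they retain the rest, which would have washed away had they burst. Here is how to find out.

1. Start with the most important measurement, the unlysed fraction, u. For each batch, count cells before and after disruption by microscopy or flow cytometry with a permeant DNA stain. Divide the second count by the first, allowing for dilution. If you kept no samples, repeat the extraction.

2. Estimate the inflation using measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)]. Here k is whole-cell recovery relative to free magnetosomes, and f is the magnetite share of cellular iron, which shifts with growth conditions. Unless you have measured them, try k from 0 to 1 and f from 0.25 to 0.45. With k = 1, expect readings about 25–45% high at 90% lysis, but only 2–4% high at 99%. Do not call a gap within your range better yield.

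3. Scan many low-magnification electron microscopy fields of both products. If you find bacteria, disrupt and purify again before repeating the ICP-OES.

4. Test the explanation directly, since the evidence is only suggestive and the formula is not a validated correction. Thoroughly disrupt and rewash one aliquot of the present product, and only rewash another. Extra iron loss together with vanishing cells points to carryover. Nano-flow cytometry offers a further comparison, although it suits single, membrane-wrapped particles, counts each chain once and misses large aggregates.

5. Favor mechanical disruption in the meantime. About 20 minutes of cold, pulsed probe sonication is the choice for fullest release, while homogenization at 10 kpsi suits chain preservation and larger volumes.

Once lysis is nearly complete and both products are free of cells, you can reasonably compare them by iron.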